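Etched tooth enamel in concentrated calcium phosphate can grow a jumbled crust, even under a peptide coating able to align new crystals. Mineral probably precipitates regardless of the surface. In slower-depositing artificial saliva, the coating yields hard, ordered rods. More generally, forcing growth can spoil the organisation that makes it useful.

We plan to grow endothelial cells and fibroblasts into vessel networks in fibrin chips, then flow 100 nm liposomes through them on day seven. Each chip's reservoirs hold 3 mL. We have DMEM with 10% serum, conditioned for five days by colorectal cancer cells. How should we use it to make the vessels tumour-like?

Here too, a stimulus acts on something that must organise itself, so excess may cost function.

| Enamel | Chip |
|---|---|
| Mineral concentration | Conditioned fraction |
| Mineral appears | Tumour-associated markers rise |
| Aligned, hard rods | Connected, open vessels |

The mechanisms differ, and the limit must be learned from chips. On qualitative evidence from one colorectal line, half or more distorts networks until perfusion is unreliable, which would cost us the liposome experiment.

Use about one-third. From 48 hours, mix 1 mL conditioned medium with 2 mL fresh, renewing every two days. Omit supplemental VEGF and FGF after 24 hours, in controls too, since this dose works on that schedule. Also pilot keeping them, which gives perfusable unconditioned networks in some labs. Choose by whether 70 kDa dextran crosses the network on day seven.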